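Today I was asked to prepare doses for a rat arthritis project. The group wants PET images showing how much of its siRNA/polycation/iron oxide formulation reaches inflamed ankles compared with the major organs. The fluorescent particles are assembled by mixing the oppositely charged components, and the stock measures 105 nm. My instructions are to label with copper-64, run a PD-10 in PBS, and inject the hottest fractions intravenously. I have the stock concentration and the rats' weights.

That 105 nm describes particles that have never been through the column. Charge-assembled complexes can emerge in PBS with micron-scale aggregates, which could get trapped in the lungs and distort my organ comparison. Good radio-TLC would not reveal them.

I'll pool about 1 mL where fluorescence and activity peak together, then push it through a sterile 0.22 µm PVDF filter. I dislike filtering fragile complexes, but these are well below the pore size, and I expect to lose only about a fifth.

The stock concentration is no use for dosing, since dilution and losses could lower it twentyfold. I'll read the filtrate against a fluorescence curve of the same particles and count an aliquot. Each rat's volume is dose per kilogram × body mass ÷ filtrate concentration, provided that volume is allowed and contains enough activity.

The evidence for this comes from one platform, so first I'll rehearse with nonradioactive copper, sizing after labeling, desalting and filtering. I want one population, a polydispersity index below about 0.3, acceptable recovery, and free siRNA on agarose only when heparin is added.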